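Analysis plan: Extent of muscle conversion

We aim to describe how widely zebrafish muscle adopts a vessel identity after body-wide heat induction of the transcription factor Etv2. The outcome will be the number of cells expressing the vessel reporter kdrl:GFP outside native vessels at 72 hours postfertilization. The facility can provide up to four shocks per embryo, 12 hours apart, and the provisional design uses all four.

The primary analysis will instead use embryos shocked once, for 30 minutes at 38.5°C at 24 hours, and then kept at 28.5°C. In this line, four inductions abolish the muscle response seen after one, through an undetermined mechanism, so the provisional design would wrongly suggest that muscle is unresponsive. The success of sustained ETV2 at making early vessel cells in some human cultures does not justify repetition here. We will report single-pulse counts per embryo against those of equally heated siblings lacking the inducible gene.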